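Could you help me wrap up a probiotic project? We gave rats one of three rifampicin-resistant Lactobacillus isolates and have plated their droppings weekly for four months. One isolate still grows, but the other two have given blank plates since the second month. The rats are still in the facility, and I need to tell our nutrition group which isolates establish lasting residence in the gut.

Naming a single winner now could discard two resident isolates. Bacteria missing from feces for two or three months can persist internally, sometimes at 10 to 100 times the fecal detection limit. That evidence is narrow and comes from mice, so check your rats directly.

Take final droppings and necropsy every rat at one endpoint, including those with blank plates. Separately weigh, homogenize, dilute and plate contents from the proximal small intestine, ileum, cecum and colon on your rifampicin medium. Confirm colony identity, then judge residence by CFU/g and the fraction of positive rats in each segment.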